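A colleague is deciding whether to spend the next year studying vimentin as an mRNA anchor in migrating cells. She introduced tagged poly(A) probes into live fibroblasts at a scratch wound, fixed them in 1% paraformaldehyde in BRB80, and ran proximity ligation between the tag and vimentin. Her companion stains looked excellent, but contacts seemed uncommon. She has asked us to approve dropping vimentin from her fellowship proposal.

That decision should wait, because her preparation may undercount contacts. Even in BRB80, paraformaldehyde can yield less vimentin ligation signal than methanol, with equally handsome immunofluorescence. Since hybridization finished before fixation, the protein should dictate the fixative. She should give sister coverslips 10 minutes in cold methanol followed by 2 minutes in cold acetone, then compare puncta divided by probe volume across the two preparations, with untagged probes for each. Detectable probe loss is not expected, but she should check. The size of any undercount in her system is unknown until she measures it.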